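A flat light-scattering trace from a thawed protein is easily misread as proof that an additive protected it. A little soap-like additive can stop aggregates growing even though nearly all the protein has already clumped. Only measuring what stays soluble reveals the loss.

Likewise, a bacterial gene may be scored as active because a repeat within it preserves the reading frame. One additional amino acid from that repeat can nevertheless disable the enzyme, and nobody knows why. In each case, a sample passes a test that is easier than the real task.

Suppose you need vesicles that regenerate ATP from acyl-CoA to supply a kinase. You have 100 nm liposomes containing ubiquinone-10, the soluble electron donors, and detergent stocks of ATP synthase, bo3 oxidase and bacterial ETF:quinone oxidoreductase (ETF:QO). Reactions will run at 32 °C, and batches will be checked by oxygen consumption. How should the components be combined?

The batch check stops short of the product. Like the flat trace or the preserved frame, oxygen consumption can survive a failure further on, here the loss of the proton gradient. A bad batch would pass, and the kinase might take the blame.

Adding ETF:QO to finished vesicles produces such batches. Electrons flow, but at 0.5 µM and above ATP synthesis suffers, probably from proton leak. A higher dose can rescue the frozen protein, but here it is the order that must change: ETF:QO goes in before detergent removal.

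1. Add cholate to 0.5% to 400 µL of liposomes at 10 mg/mL. Leave on ice for 10 minutes.
2. Add 200 µg ATP synthase, 35 µg bo3 oxidase and 120 µg ETF:QO, in that order.
3. Bring to 500 µL and hold for 15 minutes at 4 °C.
4. Desalt on a cold column, pellet at 100,000 × g for one hour, and resuspend in 200 µL.
5. Assay with the soluble partners, ADP, phosphate, magnesium and 5 mM acyl-CoA. Accept the batch only if it makes ATP and gramicidin prevents this.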